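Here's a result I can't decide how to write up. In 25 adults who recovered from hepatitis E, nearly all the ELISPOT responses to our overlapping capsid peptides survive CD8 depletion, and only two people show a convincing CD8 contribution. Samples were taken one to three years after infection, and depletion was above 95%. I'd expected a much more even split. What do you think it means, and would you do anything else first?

The CD4 dominance is plausible, but I'd check the assay's CD8 sensitivity before calling it biology. CD8 responses contract after hepatitis E resolves and may be below ex vivo detection by one to three years. However, long peptides at low concentrations favor CD4 responses, and a capsid library misses CD8 targets elsewhere, particularly in ORF1. With 18-mers, CD8 cells can need about 3 µg/ml each, roughly ten times what CD4 cells need.

I'd retest six to eight people, including your two CD8 responders. Compare your current conditions with smaller pools at 3 and 5 µg/ml per peptide, and with HLA-matched 9- or 10-mers from capsid and ORF1 at 1 µg/ml. Use CD4-depleted PBMCs with a CEF control, or intracellular staining for stronger responses. That direct measurement matters because replating CD8-depleted cells at the same number enriches CD4 cells and can hide a modest CD8 loss. Correct your existing counts for that too. Titrate CD4 wells separately, as their counts may fall at the higher doses.

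If short peptides or higher doses reveal capsid responses, the original assay underestimated them. If only ORF1 responds, the skew reflects the antigen. If responses appear only after a ten-day expansion, CD8 memory is present but rare.

Without further work, I'd write that "ex vivo IFN-γ responses to overlapping capsid peptides were predominantly retained after CD8 depletion, consistent with CD4 dominance," giving peptide length, concentration and sampling time, and avoiding any claim that CD8 memory is absent.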